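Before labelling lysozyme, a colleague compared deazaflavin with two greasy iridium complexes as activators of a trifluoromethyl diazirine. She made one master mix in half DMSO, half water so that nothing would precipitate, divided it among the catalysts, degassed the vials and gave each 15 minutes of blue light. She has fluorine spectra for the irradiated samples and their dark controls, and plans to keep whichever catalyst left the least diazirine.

Conversion measured in DMSO-rich solvent partly reflects how long deazaflavin survives, because the excited catalyst converts DMSO into dimethyl sulfone and degrades sooner for doing so. Her master mix therefore handicaps that candidate. Before discarding it, she should combine 980 µL of phosphate-buffered saline with 10 µL each of 10 mM diazirine and 1 mM deazaflavin in DMSO, leaving 2% cosolvent. She should degas and irradiate as before, adding 1, 2 and 5 minute points. A water-soluble iridium analogue in the same buffer would give a fair direct comparison for her lysozyme work.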